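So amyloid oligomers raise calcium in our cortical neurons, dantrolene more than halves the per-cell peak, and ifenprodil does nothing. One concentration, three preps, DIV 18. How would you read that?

Assuming your regions are cell bodies, my reading is that release through ryanodine receptors probably amplifies the somatic calcium rise, while the trigger remains unidentified. That is a reasonable preliminary result if the reduction appears in all three preps. Analyse it with n equal to three, and check the fraction of cells responding as well as the peak.

The ifenprodil result only argues against a large contribution to that peak from receptors containing two GluN2B subunits. By DIV 18, many NMDA receptors contain GluN2A, alone or with GluN2B, and are much less sensitive. Somatic measurements can also overstate stores and miss NMDA influx, probably because much of it enters dendrites. Reanalyse neurites and the whole field separately, including the plateau. Dantrolene could also be lowering the peak indirectly, by changing baseline calcium or network bursting, so look at the raw traces.

Next I'd test the oligomers, ideally at several concentrations, in 1 µM TTX, in 50 µM D-APV, and in calcium-free solution applied just beforehand so that stores stay full. Loss in TTX implicates network firing, loss in APV implicates NMDA receptors, and survival without external calcium points to direct store release. If influx is needed but APV does nothing, try NBQX and nimodipine. Before excluding NMDA influx altogether, measure ⁴⁵Ca uptake with and without APV, including APV alone.

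Confirm the dantrolene result with 20 to 50 µM ryanodine, especially as dantrolene can interfere optically with Fura-2, and check that 3 µM ifenprodil reduces an NMDA response in your cultures. Include vehicle and monomer controls and a second oligomer batch, because preparations vary considerably.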